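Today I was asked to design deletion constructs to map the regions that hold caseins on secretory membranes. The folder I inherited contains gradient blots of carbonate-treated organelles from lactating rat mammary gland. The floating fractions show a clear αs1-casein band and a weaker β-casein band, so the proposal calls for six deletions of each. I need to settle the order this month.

Before mapping an anchor, I need to know that there is one. Carbonate does not fully empty casein-rich organelles, and part of what remains rises with the membranes. Adding saponin, DTT and 1 M KCl does not cure this. The entire β-casein series could be chasing residue.

I'll hold the order and retest untreated organelles in a buffer that takes micelles apart. For 100 µg of protein, I need 250 µl containing 25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.3% Tween 20, 0.1% saponin and protease inhibitors. After half an hour at 4°C, I'll pellet for an hour at 110,000 g and wash. The membranes then go into 60% sucrose beneath 40% and 10% layers for 15 hours at 35,000 g.

Only qualitative blots favour this buffer, so I want to see calnexin floating and soluble protein disulfide isomerase released in my own samples. I'll design deletions for whichever casein still floats, probably αs1-casein alone. Even then, a region I map might bind another protein and never touch lipid.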